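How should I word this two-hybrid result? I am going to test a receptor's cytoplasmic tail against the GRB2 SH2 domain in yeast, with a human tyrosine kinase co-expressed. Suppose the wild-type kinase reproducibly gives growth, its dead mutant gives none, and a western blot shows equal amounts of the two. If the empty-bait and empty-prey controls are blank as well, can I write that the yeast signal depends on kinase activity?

Colonies appear when bait and prey come together and switch on the reporter, which a kinase can bring about through phosphorylation or possibly by holding both proteins.

Interpretation gets difficult when the dead mutant also grows, because activity can then still matter in human cells, as it does for overexpressed PAK5 with estrogen receptor α and 14-3-3β.

Your mutant would give no growth despite equal expression. The protein is still present, and taking away its activity takes away the signal. Go ahead and describe the yeast signal as activity-dependent.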